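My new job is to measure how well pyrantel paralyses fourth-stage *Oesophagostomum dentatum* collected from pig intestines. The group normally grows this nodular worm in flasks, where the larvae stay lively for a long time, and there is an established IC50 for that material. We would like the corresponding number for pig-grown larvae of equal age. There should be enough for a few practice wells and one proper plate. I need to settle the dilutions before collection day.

Most people would put the flask IC50 in the middle of the plate and dilute around it, reassured by how lively the cultures look. But cultured heartworm larvae also move for weeks, and moxidectin paralyses them at less than a hundredth of the concentration needed for mouse-reared ones. They are stunted and often moult incompletely, and my own view is that this poor development makes them easy to paralyse. Whether pyrantel and nodular worms behave that way is something my practice wells will have to tell me.

So those wells get a few larvae from each source, age-matched and watched together for six days. The treatments will be vehicle and 1, 10, 100 and about 300 times the flask IC50, less any that precipitate. Reaching that high is what protects my one proper plate from being all moving worms.

Should even the strongest soluble dose stop fewer than half the pig larvae, I will record the IC50 as exceeding it. If I do see a 50% crossing, that concentration goes in the middle of the proper plate.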